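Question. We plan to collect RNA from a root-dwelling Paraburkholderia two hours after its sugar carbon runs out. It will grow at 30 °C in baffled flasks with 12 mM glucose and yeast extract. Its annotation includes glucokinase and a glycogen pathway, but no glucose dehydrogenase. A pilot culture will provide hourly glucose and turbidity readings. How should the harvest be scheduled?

Model answer. The schedule rests on equating a substance's disappearance with its use. Whenever a total is assigned to one destination, anything that goes elsewhere exaggerates that destination's share. X-ray analysis of peptide clumps formed in excess metal salt can overcount bound metal in this way, probably because the clumps also hold accumulated salt.

Here the total is lost glucose, and the other possible destination is gluconate in the medium, which a glucose assay misses. In the related Burkholderia, it can accumulate despite the lack of an annotated glucose dehydrogenase, and feed the cells for many hours after glucose runs low. That is grounds for suspicion in this organism. A harvest timed by glucose could come too early, and the supposed response to sugar exhaustion would really be growth on gluconate.

The annotation cannot justify that timing, so extend the pilot through stationary phase, allowing two or three days. Measure glucose and gluconate in the same cell-free samples, closely spaced as glucose runs out, and include any 2-ketogluconate. Plot their sum, and harvest two hours after it is exhausted. Use glucose alone only if the acids prove negligible throughout.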